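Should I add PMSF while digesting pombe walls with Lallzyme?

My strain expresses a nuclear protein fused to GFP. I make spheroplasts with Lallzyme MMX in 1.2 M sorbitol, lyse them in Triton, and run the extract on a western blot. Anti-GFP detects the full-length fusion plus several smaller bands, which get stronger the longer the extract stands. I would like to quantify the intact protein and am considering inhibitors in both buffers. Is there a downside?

Smaller bands that build up in a standing extract usually come from proteases cutting the fusion after lysis. Yeast vacuoles release plenty of them, and carried-over Lallzyme can add a little more. GFP is fairly resistant, so fragments containing it remain visible on the blot.

There is a setting where inhibiting Lallzyme backfires. In expansion microscopy with minimal proteinase K, its protease appears to help break up the fixed cell so that it can swell evenly. Your sample is going onto a western, where nothing has to expand and proteolysis only damages what you want to measure.

Go ahead and inhibit it. Add fresh PMSF to about 1 mM during wall digestion, and check under the microscope that spheroplasts still form. Wash them gently in cold sorbitol buffer, lyse on ice with PMSF and a broad inhibitor cocktail, and heat promptly in SDS sample buffer. If fragments persist, run a rapid TCA extract of the same culture alongside to see whether they were already present in the cells.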